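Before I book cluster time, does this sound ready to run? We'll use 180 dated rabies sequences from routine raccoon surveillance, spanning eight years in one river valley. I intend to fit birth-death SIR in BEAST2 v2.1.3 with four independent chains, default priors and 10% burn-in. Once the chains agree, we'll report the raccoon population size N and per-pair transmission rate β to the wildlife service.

Your acceptance test measures repeatability, while your two targets can substitute for each other in the fit. Whenever raising one parameter and lowering another leaves predictions much the same, independent runs may settle on the same wrong pair. Twice as many raccoons with half the β would give the same initial spread.

For idealized epidemics, your software and priors can overstate N roughly fivefold and understate β roughly tenfold, with chains in full agreement. Why the errors go that way is unresolved, and experience elsewhere is mixed. For territorial animals sampled through surveillance, I can only suspect the same, but it could leave the service budgeting vaccine baits for far too many raccoons.

I'd add two things before calling it ready. Estimate N and β a second way, through approximate Bayesian computation with a tree-shape kernel, using about ten simulated trees per proposal, each cut down to 180 tips. This tends to do better on your two targets, although any removal or sampling rates should still come from BEAST2. Plot N against β for both methods, and look for BEAST2 lying at higher N and lower β with a similar product. Also give both pipelines simulated alignments that mimic your eight years of sampling, and see how far each misses the known values before sending the service a number.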